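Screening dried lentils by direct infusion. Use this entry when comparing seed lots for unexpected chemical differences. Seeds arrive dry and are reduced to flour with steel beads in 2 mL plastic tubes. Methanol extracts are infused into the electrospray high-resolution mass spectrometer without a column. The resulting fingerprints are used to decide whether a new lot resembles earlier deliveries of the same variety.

1. Keep methanol out of milled tubes. Beads roughen even the best plastic, and solvent then releases contaminants that can suppress seed ions. Blank correction cannot reverse this.
2. Decant the dry flour into a clean, tared tube without beads, scraping or rinsing, which limits plastic carryover.
3. Weigh it before adding methanol, because recovery varies.
4. Divide intensities by that weight, since only the transferred flour is extracted.
5. Compare milled blanks extracted in place with mock-transfer blanks, because the benefit for seeds is unconfirmed.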